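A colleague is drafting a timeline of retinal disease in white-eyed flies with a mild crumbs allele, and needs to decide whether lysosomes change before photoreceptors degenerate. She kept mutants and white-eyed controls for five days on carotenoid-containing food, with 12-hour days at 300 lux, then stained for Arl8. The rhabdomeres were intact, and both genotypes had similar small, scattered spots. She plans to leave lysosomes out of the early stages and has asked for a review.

Hold the timeline, because this could be a false negative. The early Arl8 change needs light, and your controls lack their normal rows near the rhabdomere bases, which suggests underexposure. Repeat the five days at 2,100–2,500 lux, measured at the vials, keeping the 12-hour nights fully dark. This allele stays intact for ten days on that schedule, although other mutants may not. Confirm control rows and intact mutant rhabdomeres, then look for larger, brighter mutant spots. The minimum effective brightness is unknown, so run a 300-lux group alongside to check this explanation.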